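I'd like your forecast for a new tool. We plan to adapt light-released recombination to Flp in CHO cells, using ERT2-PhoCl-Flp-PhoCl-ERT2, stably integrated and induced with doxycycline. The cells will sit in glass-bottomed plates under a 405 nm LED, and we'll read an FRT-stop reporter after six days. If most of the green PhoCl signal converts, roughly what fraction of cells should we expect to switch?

I can't give you a percentage, but it could be far below what the colour suggests. Your enzyme has to escape two separate tethers, and you would be watching a signal that doesn't tell you whether it has escaped either. Two independent releases, each with probability p, free only p² of a protein. Every half-released molecule contributes colour while staying tied up.

Here the tethers are the ERT2 domains, which keep Flp away from the nucleus. The corresponding Cre fusion can photoconvert in stable, inducible HEK293T cells and still produce no detectable switching. Needing two cuts is a likely contributor, but that fusion also lacks 16 N-terminal residues, so the explanation is uncertain. Flp may behave differently, but I suspect you would get few switched cells and blame the LED.

For Cre, the working arrangement is the full-length enzyme with its N-terminus free, followed by one PhoCl and two tandem ERT2 domains, so that one cut detaches both. Build Flp-PhoCl-ERT2-ERT2 on that pattern, with a flexible linker of about seven residues between the repeats, and test it beside yours. Expect some switching in darkness. Limit it with a 24-hour doxycycline pulse, titrated from 2-10 nM and washed out just before illumination, then compare the two designs by reporter switching in lit and unlit wells on day six.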